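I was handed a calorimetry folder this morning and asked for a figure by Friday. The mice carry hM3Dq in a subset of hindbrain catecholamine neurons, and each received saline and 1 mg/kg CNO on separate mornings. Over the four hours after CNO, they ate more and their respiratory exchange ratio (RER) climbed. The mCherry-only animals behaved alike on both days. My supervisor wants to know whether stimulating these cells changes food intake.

Does the dose need revisiting first? It would if the mice had stopped eating and their RER had dropped, because 1 mg/kg can drive some brainstem neurons hard enough to produce a cold, torpor-like state that passes for appetite control. Then I would titrate down while watching temperature and energy expenditure.

But these animals ate more and their RER rose, which torpor would not produce. The ordinary analysis will do. I'll plot paired four-hour intakes, test the virus-by-treatment interaction, and write that stimulation increased feeding, with RER rising alongside it.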